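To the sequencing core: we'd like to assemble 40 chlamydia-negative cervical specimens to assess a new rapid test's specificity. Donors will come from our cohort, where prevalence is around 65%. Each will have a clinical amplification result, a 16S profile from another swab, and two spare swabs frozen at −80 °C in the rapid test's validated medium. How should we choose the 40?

Storage compatibility is the usual concern, but your validated medium covers that. The harder matter is drawing known negatives from a largely infected population. Any screen lets some cases through, probably including those with little target on the swab, and their share of the negatives climbs with prevalence.

At 95% clinical sensitivity, three or four of 40 donors chosen by diagnostic alone would be infected. The rapid test could then be charged with false positives for correctly detecting them.

Let us search all candidate profiles for C. trachomatis first. On the modest evidence available, reads in test-negative women from such cohorts can mostly reflect real infection, even though the diagnostic detects fewer organisms. We would extract one spare from each flagged donor for replicate specific qPCR, alongside blanks and donors negative by both methods. Relabel confirmed donors as infected. Choose your 40 from those without reads, and include them in the qPCR too, since sequencing also misses infections.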